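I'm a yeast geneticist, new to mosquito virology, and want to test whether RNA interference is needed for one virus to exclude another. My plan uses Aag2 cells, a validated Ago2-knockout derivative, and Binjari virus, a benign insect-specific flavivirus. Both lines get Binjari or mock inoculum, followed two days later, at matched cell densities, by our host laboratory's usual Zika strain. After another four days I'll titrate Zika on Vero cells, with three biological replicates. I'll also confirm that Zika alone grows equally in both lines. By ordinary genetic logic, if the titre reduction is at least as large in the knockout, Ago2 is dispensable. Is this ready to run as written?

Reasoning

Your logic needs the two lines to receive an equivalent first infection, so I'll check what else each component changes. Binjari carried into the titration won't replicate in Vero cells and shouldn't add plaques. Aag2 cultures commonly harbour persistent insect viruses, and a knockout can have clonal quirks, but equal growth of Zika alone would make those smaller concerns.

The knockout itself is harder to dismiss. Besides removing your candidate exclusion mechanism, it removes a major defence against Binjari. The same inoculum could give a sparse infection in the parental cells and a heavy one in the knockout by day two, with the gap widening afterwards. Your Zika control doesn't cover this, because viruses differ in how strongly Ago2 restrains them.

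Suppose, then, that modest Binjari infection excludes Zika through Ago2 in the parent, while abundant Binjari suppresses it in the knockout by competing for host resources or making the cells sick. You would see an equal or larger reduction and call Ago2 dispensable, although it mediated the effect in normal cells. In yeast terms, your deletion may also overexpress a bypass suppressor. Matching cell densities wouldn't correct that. Would a lower titre even be exclusion if the cells were sick? Binjari may be benign only because RNA interference restrains it. You match densities on day two but harvest on day six, leaving four days in which the knockout could deteriorate badly. Dying cells make little Zika, so damage alone could meet your criterion. Your Zika-only wells would look fine, since they never receive Binjari.

I wouldn't run it as written. Add Binjari-only and mock wells for both lines, handled identically, and follow them through day six by microscopy and a viability assay such as MTT. Express each infected signal relative to that line's own mock.

If both lines stay comparably healthy and the knockout still suppresses Zika, you can conclude that exclusion occurs without Ago2. If the knockout loses more viability, even dramatic suppression probably reflects cell damage, and Ago2's role remains unresolved. In yeast terms, you would be scoring synthetic sickness between the deletion and the first virus.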